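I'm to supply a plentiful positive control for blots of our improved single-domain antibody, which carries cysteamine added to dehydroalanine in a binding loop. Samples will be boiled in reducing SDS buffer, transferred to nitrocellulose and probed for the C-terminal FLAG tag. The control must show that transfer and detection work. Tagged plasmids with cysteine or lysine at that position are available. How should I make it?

Lysine is the easy choice, but it means replacing a chemically made protein with an encoded likeness. A change of route can change more than the side chain. Addition to dehydroalanine gives both D and L forms and might rearrange the loop, so lysine can fail to reproduce the adduct's gain. If I needed a potency standard, I'd have to compare the two directly.

Could that loss change what this control tells me? The protein will be denatured, and the detecting antibody reads a tag outside the loop. Even a completely inactive variant would carry that tag and run at practically the same position.

I'll express the lysine version, purify one batch and freeze aliquots. One goes on each gel, with no chemical modification or activity comparison.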